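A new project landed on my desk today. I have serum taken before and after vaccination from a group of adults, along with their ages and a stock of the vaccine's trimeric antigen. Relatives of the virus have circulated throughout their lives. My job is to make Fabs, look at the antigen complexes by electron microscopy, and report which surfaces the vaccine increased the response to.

What does an antibody have to do for me to see it? Its Fab must hang on alone from the moment free Fab is removed until staining. Without rebinding, the surviving fraction is exp(−k_off × t), with k_off the dissociation rate and t the elapsed time. At 0.01 per second, half an hour leaves essentially nothing, however much Fab I started with.

A memory B cell faces an easier test because it binds through many receptors. The vaccine could therefore boost an antibody that I can only see on the older strain it prefers. If these people had no related exposure, or I only cared about stable binding to the vaccine strain, one antigen would do. Neither applies.

First, I need trimeric ectodomains from strains they probably met, especially in childhood, as well as the vaccine antigen.

Second, I need both time points on every antigen, each in its own tube because the strains look identical. An older antigen without its own baseline would confuse standing immunity with boosting.

Third, I'll leave about 500 µg of digest with 10 µg of antigen at room temperature for 16–20 hours, run size exclusion, and stain immediately at around 20 µg/mL, timing all samples alike.

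Fourth, I'll take 100,000–400,000 particles per complex, using side views for occupancy and three-dimensional classification for neighboring epitopes.

Fifth, I'll find the gains within each antigen and merge those lists. The counts mix affinity with abundance and aren't titers.

Sixth, sites exclusive to an older antigen get competition assays on paired sera and, ideally, a matching monoclonal. Fab kinetics showing weaker but measurable vaccine binding would favor recall. I can image that Fab after an hour with antigen at threefold molar excess, unpurified.

Direct support is sparse, and loss on the column remains an untested explanation. A pilot on several donors will show whether the extra antigens add anything. Blank sites go down as undetected.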